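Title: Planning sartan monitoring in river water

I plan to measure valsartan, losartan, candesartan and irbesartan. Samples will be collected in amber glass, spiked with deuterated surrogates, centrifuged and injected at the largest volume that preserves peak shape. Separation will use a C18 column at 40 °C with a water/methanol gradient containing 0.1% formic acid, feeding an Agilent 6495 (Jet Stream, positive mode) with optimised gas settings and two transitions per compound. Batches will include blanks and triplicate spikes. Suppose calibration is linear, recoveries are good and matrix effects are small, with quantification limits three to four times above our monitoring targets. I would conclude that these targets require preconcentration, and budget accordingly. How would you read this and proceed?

A three- to fourfold gap is small enough that one ordinary method choice could explain it, so let's trace where signal might go. Sartans could adsorb to glass or leave with the centrifuged solids, but good recoveries argue against a large loss. Deuterated surrogates can carry unlabelled compound, although the blanks should reveal that. Injection volume is already at its limit, the gases are optimised, and small matrix effects suggest that cleaner samples would gain us little.

However, matrix effects compare river water with standards running in the same mobile phase. Any signal lost because of the mobile phase itself is lost equally in both, leaving linearity, recovery and matrix effects looking excellent.

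That brings us to the 0.1% formic acid, roughly 26 mM. We add it to control retention and supply protons, but it also affects conductivity, droplet charging and the balance of ions formed. More acid does not necessarily mean more signal. Sartans carry both basic nitrogens and acidic groups, and can divert signal into sodium adducts, particularly with methanol and glass supplying sodium. On a Jet Stream source, dilute ammonium fluoride can improve the protonated signal even in positive mode. A severalfold gain is plausible as a rough estimate, though it may differ among the four compounds. The higher pH would also ionise their acidic groups and reduce retention, so any gain must survive our large injection.

I am fairly confident that budgeting now risks paying for an unnecessary extraction step, but less sure that all four targets are reachable directly. I would first run one comparison, replacing formic acid with roughly 0.5 to 1 mM ammonium fluoride in a flushed system, without mixing the two additives. We would judge it by quantification limits in river water spiked at the targets, using both transitions, and budget for preconcentration only for compounds that still fall short.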